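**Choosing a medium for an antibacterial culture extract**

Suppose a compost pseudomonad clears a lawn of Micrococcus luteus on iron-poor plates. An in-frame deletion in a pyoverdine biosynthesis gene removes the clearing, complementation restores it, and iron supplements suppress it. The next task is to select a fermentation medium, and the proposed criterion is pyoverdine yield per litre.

Yield is a useful criterion only if the measured compound does the inhibiting. Deletion and complementation establish that a gene is needed, but a second antimicrobial may rely on the same machinery or on pyoverdine signalling. Iron represses that same pathway and adds no independent evidence. The highest-yielding medium could therefore give a nearly inactive extract.

Before optimising, bind pyoverdine from filtered supernatant to C18, wash with water, elute with 70% acetonitrile and evaporate the solvent. Verify purity by HPLC. On the original Micrococcus plates, apply doses spanning what the strain produces, with solvent and iron-saturated pyoverdine as controls.

Next, grow the strain in several low-iron media, including glucose minimal and casamino acids media. Measure pyoverdine and compare the extracts on a single assay agar. A pyoverdine-rich but inactive extract argues that pyoverdine is insufficient.

Optimise for yield only if realistic doses reproduce the clearing and activity purifies with pyoverdine. Otherwise, select the medium by inhibitory activity and fractionate the culture to find its source.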